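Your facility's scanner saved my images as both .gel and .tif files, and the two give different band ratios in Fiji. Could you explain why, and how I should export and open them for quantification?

The likeliest reason is that the files encode intensity differently. Typhoon-style .gel files store square-root-encoded values, while a .tif may be linear or a contrast-adjusted display copy. If the square root isn't undone, a true fourfold difference reads as twofold.

To check, measure the same two bands in both files. If one ratio is roughly the square of the other before background subtraction, encoding is the cause. If the .tif is 8-bit or RGB, it is a display copy and shouldn't be quantified.

- Keep the .gel as your raw record, and open it with the Linearize GelData plugin available to convert it.
- Alternatively, if the values are still encoded, convert to 32-bit and use Process > Math > Square. The missing scale factor cancels in ratios within a scan.
- Bio-Formats can linearize .gel files on import, so take care not to square them twice.
- For TIFF export, choose linear 16-bit grayscale without gamma or contrast adjustment.

Subtract local background only after linearizing, exclude saturated bands, and use the same route for every image. If you're still unsure which file is linear, scan a twofold dilution series and use the one whose signal halves at each step.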